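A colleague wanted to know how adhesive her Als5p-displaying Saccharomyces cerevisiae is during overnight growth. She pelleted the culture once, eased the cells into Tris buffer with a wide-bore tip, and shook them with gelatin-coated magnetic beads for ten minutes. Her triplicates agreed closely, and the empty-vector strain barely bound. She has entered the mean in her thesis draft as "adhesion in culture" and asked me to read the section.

Her value describes cells that have been pelleted. Als5p responds to force, probably by clustering into high-avidity patches, and one spin with gentle resuspension can raise initial binding about 1.7-fold without any vortexing. Her replicates all share that handling, and the empty-vector strain has no Als5p to activate, so neither would reveal it.

She should regrow the strain in buffered medium, such as synthetic medium with 50 mM MES at pH 5.5, and assay it in that medium. After reading density on a throwaway aliquot, she should swirl lightly, pipette 1 mL slowly, add one bead per ten cells, and shake at 170 rpm for ten minutes at most. These never-centrifuged cells supply the thesis value.

If Tris is essential, she should first rehearse the exchange using the culture's own medium, which separates handling from chemistry, and accept it only if binding matches untouched cells. The size of the effect is known for just one strain and spin setting, so she should remeasure instead of dividing by 1.7.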